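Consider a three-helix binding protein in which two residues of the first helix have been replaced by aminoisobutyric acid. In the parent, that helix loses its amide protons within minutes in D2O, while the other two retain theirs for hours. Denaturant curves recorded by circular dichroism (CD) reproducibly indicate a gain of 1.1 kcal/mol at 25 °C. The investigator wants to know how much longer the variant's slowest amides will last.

They will probably last only slightly longer. The conversion exp(ΔΔG/RT) predicts about sixfold slowing, but assumes that the entire gain belongs to the core. CD also counts the labile first helix, whose melting can merge with core unfolding into one convincing two-state curve. Stabilizing that helix moves the curve even if the core opens as often as before.

Regard sixfold as a likely upper limit, and design for nearly equal rates. Measure both proteins at identical times, concentrated between a quarter of the parent's half-life and three half-lives, and add a few late points. Seek rates precise to about 5%. Catch the first helix with early one-dimensional spectra, since its protection may rise more.

For each amide, the protection factor is PF = k_intrinsic/k_observed. When reclosing is much faster than chemical exchange, ΔΔG = RT ln(PF_variant/PF_parent). Take the global value from the most protected amides alone.

This interpretation rests on sparse evidence and supplies no correction factor. Check it by matching solution conditions, excluding self-association, and looking for more helical chemical shifts around the substitutions.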